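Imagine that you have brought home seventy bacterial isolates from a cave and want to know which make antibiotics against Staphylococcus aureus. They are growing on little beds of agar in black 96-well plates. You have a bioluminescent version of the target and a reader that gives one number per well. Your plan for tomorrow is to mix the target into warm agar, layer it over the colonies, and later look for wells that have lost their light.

One number per well, from cells fixed in agar, is the combination that should catch your attention. Hydrophobic antibiotics appear to travel badly through that layer. Cells above the colony die while a halo at the wall shines on. Healthy reporters give a thousand times background or more, so even a hundredth of their light can make an excellent producer look negative.

So deliver your reporter in broth. Let me take you through it.

Allow the isolates seven humid days at 30°C on 100 microlitres of agar. Prepare triplicates, and save another copy that never receives reporter. Dilute your overnight reporter one in a hundred in LB, and grow it at 37°C to an OD600 of 0.4. Adjust it to 5 × 10^7 CFU per millilitre, then dilute one in a hundred into nutrient broth. Each well gets 100 microlitres. Your controls are reporter alone, blanks lacking reporter, known nonproducers, and a known maker of a hydrophobic antibiotic. Return everything to a humid 30°C, read at 24 hours, and look again at 48.

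Now, how dark is dark enough? Ordinary neighbours can dim or even brighten a reporter, so insist on instrument background. Take the blank mean, add four blank standard deviations, and accept nothing above that.

To check the run, add the reporter-only and blank standard deviations, multiply by three, divide by the difference between their means, and subtract the result from one. That is Z prime, and you want more than 0.5. Take a picture to look for halos, too. This approach has been validated with very few reporters, so see that your known strains behave.

You will miss weak producers, and acid or fierce competition can fool you. Go back to your saved copy and confirm each candidate with an inhibition zone or an extract tested in broth.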